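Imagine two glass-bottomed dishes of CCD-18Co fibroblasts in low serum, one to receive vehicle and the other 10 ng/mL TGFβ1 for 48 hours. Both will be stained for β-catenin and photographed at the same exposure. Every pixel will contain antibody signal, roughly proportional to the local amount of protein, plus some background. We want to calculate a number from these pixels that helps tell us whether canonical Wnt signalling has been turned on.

Reading nuclear brightness alone confuses abundance with redistribution. Subtract secondary-only backgrounds, leaving nuclear mean N and cytoplasmic mean C. Multiplying the cell's β-catenin by k gives kN, a brighter nucleus, but kN/kC still equals N/C. Preferential nuclear gain raises N/C, so calculate that for both dishes. Here TGFβ1 increases N and C without activating canonical transcription. Laboratories' results differ, so check AXIN2 mRNA in parallel cultures. If it climbs, confirm activation with TOP/FOP. If N climbs but neither N/C nor AXIN2 does, with working positive controls, conclude accumulation without detectable activation.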